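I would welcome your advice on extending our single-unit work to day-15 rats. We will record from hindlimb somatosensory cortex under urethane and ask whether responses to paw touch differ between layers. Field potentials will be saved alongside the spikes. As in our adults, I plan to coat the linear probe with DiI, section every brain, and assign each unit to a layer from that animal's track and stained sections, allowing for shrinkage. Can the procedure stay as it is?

A dye track shows where the probe lay among the cells of the very animal you recorded, so the layer labels it gives come directly from anatomy.

Age causes trouble when layers are inferred from slow-wave polarity. In this preparation, delta reverses in layers II–III in adults but in layers IV–V at days 14–16, so an adult rule would pass off middle-layer units as superficial. You are reconstructing every track, and polarity never enters your assignments. Your usual procedure is right.

1. Coat the back of the shank with DiI and let it dry. Note the distance from the tip to each contact.
2. Insert the probe perpendicular to the surface and log the tip's depth below the pia. Let the tissue settle before recording.
3. Sort the spikes, and give each unit the position of the contact where its waveform is largest. For a perpendicular probe, its depth is the tip depth minus that contact's distance from the tip.
4. Fix the brain and cut sections parallel to the track. Use a counterstain that preserves the dye, such as DAPI, and image both together.
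5. Mark the pia, the end of the track and the layer boundaries, judging the boundaries from cell size and packing.
6. Calculate the shrinkage factor as track length in the section divided by insertion depth in the living brain. Divide each boundary's measured depth by this factor to put it on the same scale as your contacts.
7. Give each unit the layer that contains its depth, and flag any that lie too close to a border to call.

You need no additional animals to calibrate the slow waves. Run the pups through the same histology as the adults, and group the paw responses by those labels.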